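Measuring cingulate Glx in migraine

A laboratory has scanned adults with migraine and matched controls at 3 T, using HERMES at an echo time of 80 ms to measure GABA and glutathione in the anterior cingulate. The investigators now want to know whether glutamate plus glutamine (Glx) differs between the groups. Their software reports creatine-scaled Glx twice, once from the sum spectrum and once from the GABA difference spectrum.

Prespecify the difference spectrum, keep the sum for sensitivity analysis, and never pool them. Avoiding subtraction makes the sum look safer, but both use every transient. Expect a between-subject coefficient of variation (CV, SD/mean) around 20–25% for the sum, against roughly 15% for the difference spectrum. Sum estimates can also depend on linewidth.

Report the comparison as exploratory. Neither estimate reliably ranks adults as short-TE PRESS does, and rescaling cannot change a ranking. If Glx is central, acquire PRESS in the same voxel as the primary measure.

Before unblinding, calculate each estimate's CV and correlation with linewidth on each scanner, and inspect frequency drift. These checks matter because laboratories' findings are mixed. Then compare spectral quality between groups and adjust for linewidth and scanner. Detecting a d% difference takes about 16 × (CV/d)² people per group, with CV in percent, for 80% power at two-sided α = 0.05.

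Substitute for PRESS only if paired scans show a consistency intraclass correlation above about 0.75.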